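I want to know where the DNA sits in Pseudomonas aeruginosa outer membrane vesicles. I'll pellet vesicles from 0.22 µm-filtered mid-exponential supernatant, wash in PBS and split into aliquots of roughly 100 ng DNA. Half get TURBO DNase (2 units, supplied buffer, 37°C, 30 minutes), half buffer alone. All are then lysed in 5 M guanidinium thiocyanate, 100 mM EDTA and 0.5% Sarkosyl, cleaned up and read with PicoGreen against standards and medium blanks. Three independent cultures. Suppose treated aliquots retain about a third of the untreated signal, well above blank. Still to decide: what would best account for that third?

Let's start with what could leave about 33 ng standing. Could we simply have underdigested? Two units can handle micrograms of accessible DNA, we have only 100 ng, and TURBO DNase tolerates carried-over salt well. Surface binding might shelter short stretches, but sheltering a third of the total is a lot to ask. At lysis, guanidinium and EDTA stop the enzyme, so newly released DNA survives to be measured.

Next we ask whether something else in the pellet encloses DNA. Filtration removes cells, but many P. aeruginosa strains release filamentous Pf phage, which can pass the filter, pellet with vesicles and resist DNase. We would need roughly ten billion virions per aliquot, allowing for PicoGreen's weaker response to their single-stranded DNA. That is conceivable with strong induction or a large culture volume per aliquot, but it is a less likely main source in ordinary mid-exponential growth than in biofilms or aged cultures.

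So our best explanation is DNA enclosed within vesicles, where the membrane keeps DNase out. Roughly a third of the recovered DNA is protected in this way, and the other two-thirds is accessible, either on vesicle surfaces or pelleted alongside them. We can confirm the location by adding a mild detergent such as Triton X-100 during digestion. Luminal DNA should then fall towards blank, whereas DNA inside phage coats should largely persist.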